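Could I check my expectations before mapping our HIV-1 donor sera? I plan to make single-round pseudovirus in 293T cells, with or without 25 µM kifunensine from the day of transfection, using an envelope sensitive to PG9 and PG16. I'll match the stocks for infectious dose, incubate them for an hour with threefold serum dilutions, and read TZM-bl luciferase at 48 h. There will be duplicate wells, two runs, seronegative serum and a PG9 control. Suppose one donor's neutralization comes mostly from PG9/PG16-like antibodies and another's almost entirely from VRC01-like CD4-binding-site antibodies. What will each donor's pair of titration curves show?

It helps to follow an Env trimer through your protocol. It is made in a cell where kifunensine is already blocking mannosidase I, so its glycans stay mostly as Man8 and Man9. It still folds, is cleaved and reaches virions, although infectivity may fall somewhat. Nothing during harvest or the hour with serum restores normal processing, so it meets the antibodies in the state you intended.

A PG9/PG16-like antibody arriving at the apex needs a trimmed, Man5-type glycan at N160 and benefits from processed glycans nearby. It finds bulky, untrimmed sugars instead and binds poorly. The concern is that changing the whole shield might also obstruct unrelated antibodies. To mimic the PG9 pattern, that would have to cost them severalfold or more in potency. A VRC01-like antibody, however, mainly contacts protein in the CD4-binding site and doesn't require processed glycans. That site remains accessible, and the virus still uses it to enter cells. I would expect roughly a twofold shift at most, in either direction, which is far smaller than the effect at the apex.

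The virion then enters a TZM-bl cell along with some diluted kifunensine from the stock. That carryover should matter little, because entry uses Env and receptors that are already made, luciferase needs no glycosylation, and there is no second round. Each stock is also read against its own virus-only wells.

The PG9/PG16-like donor should therefore give a normal curve on untreated virus and a much weaker one on kifunensine virus, shifted towards concentrated serum or flattened, possibly never reaching 50%. Any residual neutralization will largely reflect that donor's other antibodies, and your PG9 control should lose nearly all activity. The VRC01-like donor should give two nearly overlapping curves, with similar plateaus and titres within about one threefold dilution step.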